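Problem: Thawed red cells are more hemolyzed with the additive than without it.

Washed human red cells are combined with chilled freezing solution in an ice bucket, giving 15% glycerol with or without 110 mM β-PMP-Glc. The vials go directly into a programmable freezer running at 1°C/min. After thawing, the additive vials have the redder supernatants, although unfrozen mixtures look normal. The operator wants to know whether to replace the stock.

Post-thaw integrity depends on how cells met this ice recrystallization inhibitor before freezing. Cold or skipped preincubation leaves them roughly 10–20 percentage points below glycerol alone, while a brief warm one gives a similar gain. Before replacing anything, hold each mixture for 10 minutes at room temperature, then freeze it beside an identically timed glycerol control. Do not compromise on exposure, since even halving the dose can turn protection into harm. The evidence is limited to one compound and laboratory, so check 0, 5, 10 and 30 minutes, warm and cold.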